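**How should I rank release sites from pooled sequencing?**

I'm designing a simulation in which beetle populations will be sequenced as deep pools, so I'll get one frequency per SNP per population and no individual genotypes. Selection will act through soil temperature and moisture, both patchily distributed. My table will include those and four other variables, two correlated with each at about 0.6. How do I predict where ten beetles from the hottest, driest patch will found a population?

Fit one latent factor mixed model per environmental variable, then merge the coefficients into a single geometric genomic offset. Population frequencies are suitable input, so pooling leaves the recipe intact.

Take all L SNPs with minor allele frequency over 1%, and set K using a PCA of the pools. Loop over your six scaled variables with LEA's `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`, and `cbind` the results into B. Each destination gets `sum((B %*% d)^2)/L`, where d is its identically scaled difference from the source.

It's tempting to pass the entire table in one call. However, in simulations with patchy habitat, mixing the selective variables with their correlates in one fit degrades establishment forecasts, at times below what environmental distance alone achieves. Expect that with pools too, although the benefit for real sequencing data isn't established.

To see whether the choice matters, rank both ways with identical SNPs, scaling and K, dropping each pool in turn. This cannot tell you which ranking is accurate. If they consistently match, keep the joint fit. Otherwise, since your drivers are included, go with separate fits.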